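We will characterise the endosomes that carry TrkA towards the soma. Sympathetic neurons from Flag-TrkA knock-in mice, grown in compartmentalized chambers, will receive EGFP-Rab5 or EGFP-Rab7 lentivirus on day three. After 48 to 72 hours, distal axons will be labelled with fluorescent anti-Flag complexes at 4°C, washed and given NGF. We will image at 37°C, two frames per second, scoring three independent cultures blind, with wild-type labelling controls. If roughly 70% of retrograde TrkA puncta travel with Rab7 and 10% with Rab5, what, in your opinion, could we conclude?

The measurement begins with Flag-TrkA on the distal axon surface. Cold labelling and washing mark that pool, and NGF drives its uptake. Some receptors recycle or are degraded locally, and only those moving towards the soma enter the count. Wild-type controls address nonspecific antibody uptake, so the percentages should describe the transported receptor pool.

The main concern is that the markers themselves regulate traffic. Extra Rab5 can enlarge early endosomes, and extra Rab7 can alter maturation and transport, possibly affecting survival signalling. To overturn the result, however, they would have to reassign most carriers. That is unlikely with moderate expression of wild-type Rabs for two to three days. Rab5 overexpression would also tend to increase Rab5 association, yet this remains low. Comparing TrkA speed and flux with untransduced neurons, and dim with bright cells, would reveal substantial disturbance. A subtle effect on survival would not undo a conclusion about carrier identity.

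At the imaging step, unrelated organelles can overlap in a thin axon, while faint EGFP can be missed. At roughly one micrometre per second, a carrier moves about half a micrometre per frame, so sustained co-movement is readily distinguished from chance overlap. Missed labelling may lower either percentage, but is unlikely to create a sevenfold difference, provided that only EGFP-expressing axons are scored. Since the markers are measured in separate cells and can coexist on an endosome, the remaining 20% cannot be treated as a third population.

The reasonable conclusion is that most retrogradely moving, surface-derived TrkA travels in Rab7-positive, late-endosome-like carriers, with Rab5-positive early endosomes a minority in the axon region imaged. This fits Rab5-to-Rab7 conversion before or early in transport, without demonstrating it. Establishing that the carriers are multivesicular bodies would need electron microscopy, and showing that they deliver survival signals would need phospho-TrkA and functional experiments.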